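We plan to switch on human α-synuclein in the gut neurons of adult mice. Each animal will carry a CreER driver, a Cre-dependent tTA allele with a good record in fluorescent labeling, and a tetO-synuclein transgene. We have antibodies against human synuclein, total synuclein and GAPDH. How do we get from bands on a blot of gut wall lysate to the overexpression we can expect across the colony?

Start with what makes a band. In the linear range, total synuclein signal is proportional to L × (E + T), where L is loading, E is endogenous protein and T is transgenic protein. Dividing by GAPDH removes L. Nontransgenic mice have T = 0, so with an antibody that recognizes both species equally:

Fold expression = (total synuclein/GAPDH) ÷ (nontransgenic mean ratio) = 1 + T/E.

Next, T = leak + induced expression. Uninduced triple transgenics give the first term, and subtracting them from induced triples gives the second.

Reporter brightness appears nowhere in these equations. It describes a different responder, and a tTA converter that performs well with a reporter can give no detectable protein with another transgene, as happens in some mouse brain crosses. T must therefore be measured in the complete cross.

Before expanding, blot about four induced triples, four uninduced triples and four nontransgenics, with a positive lysate to show that the human-specific antibody works. Breed the colony up if the human band requires induction and the fold expression meets your needs.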